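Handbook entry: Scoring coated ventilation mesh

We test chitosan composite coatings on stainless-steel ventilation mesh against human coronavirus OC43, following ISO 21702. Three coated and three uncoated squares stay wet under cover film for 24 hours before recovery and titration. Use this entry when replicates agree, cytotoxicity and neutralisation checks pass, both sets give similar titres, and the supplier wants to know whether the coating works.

Writing "inactive" now could condemn a working coating. Bare steel filter can itself cut recoverable OC43 by four logs or so during a wet day, so matching it may mean considerable activity.

1. Repeat with three empty sterile plastic dishes, matching inoculum, film, incubation and recovery. These reveal natural decay.
2. Recover extra uncoated squares immediately to establish the baseline.
3. Calculate mean log₁₀ titres per cm² for baseline (U₀), plastic (P), uncoated (U) and coated (C). Separate the losses by reporting decay (U₀ − P), substrate activity (P − U), coated article activity (P − C) and standard reduction (U − C).
4. If U is far below P, retest by drying, which may leave steel inactive. Leave 75 µL uncovered on 2.5 cm squares and plastic in the safety cabinet until dry, about three hours, then recover and titrate.
5. Credit U − C to the coating only if U now stays near P. Check each mesh, because the evidence covers just one filter material.
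6. Label P − C as nonstandard, noting that exposed metal and retained virus may contribute.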